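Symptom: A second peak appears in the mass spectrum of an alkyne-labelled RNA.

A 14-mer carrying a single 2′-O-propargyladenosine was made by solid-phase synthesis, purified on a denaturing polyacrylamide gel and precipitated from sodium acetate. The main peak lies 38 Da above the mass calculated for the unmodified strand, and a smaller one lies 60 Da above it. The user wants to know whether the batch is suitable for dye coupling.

Assign +38 Da to the intended product and +60 Da to its sodium adduct, which is 22 Da heavier.

Gel purification changes the expected mass when propargyl sits on adenosine N3. That adduct opens with water and deformylates, ending at +28 Da while remaining clickable. Here the group is on the ribose 2′ oxygen, where it does not activate the base, so simple addition gives the right answer.

Desalt an aliquot and check that the +60 Da peak shrinks. Then continue with dye coupling as usual.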